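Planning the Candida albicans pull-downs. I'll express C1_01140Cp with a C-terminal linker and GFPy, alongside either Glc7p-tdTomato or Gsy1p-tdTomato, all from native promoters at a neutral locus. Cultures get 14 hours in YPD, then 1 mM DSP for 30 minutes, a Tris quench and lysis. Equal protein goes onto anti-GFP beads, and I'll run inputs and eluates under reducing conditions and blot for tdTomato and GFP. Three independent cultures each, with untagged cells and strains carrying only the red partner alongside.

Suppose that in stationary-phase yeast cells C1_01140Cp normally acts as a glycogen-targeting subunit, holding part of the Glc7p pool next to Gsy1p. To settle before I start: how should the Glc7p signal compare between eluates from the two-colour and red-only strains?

If C1_01140Cp is a glycogen-targeting subunit, I expect it to bind Glc7p directly, so capturing its GFP tag should bring some Glc7p-tdTomato along. In the red-only strain there is no bait, and anything in the eluate reflects sticking to the beads. Fourteen hours in YPD should normally leave the cells past glucose exhaustion with glycogen accumulated, which suits the hypothesis.

My first concern is whether the DSP reaches the complex. Added straight to YPD, much of it would react with amino acids and peptides, so I would wash the cells quickly into an amine-free buffer. Would poor crosslinking remove the signal, though? Only if the complex also fell apart during lysis and washing. PP1 generally binds its targeting subunits tightly enough to co-precipitate without crosslinking, so I would expect a lower yield at worst.

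I also wonder about competition from untagged proteins, if the native copies remain, and from the many other Glc7p partners. These reduce the fraction of tagged Glc7p recovered, perhaps to a few percent or less as a rough guess, but a concentrated eluate should still show it.

Could the red tag come down by itself? tdTomato is only distantly related to GFP, and the usual GFP nanobody beads do not bind it. Any cross-reaction or crosslinked aggregate sticking to the beads would show in the red-only control, and it would have to rival specific capture to hide the difference. That seems unlikely with 1 mM DSP and ordinary washes.

I therefore expect a clearly stronger Glc7p-tdTomato band in the two-colour eluate, with little or none in the red-only eluate, given comparable inputs. Reduction will cleave the DSP, so the band should run near the fusion's own size, roughly 90 kDa. That would support association with C1_01140Cp, although it would not alone show that Glc7p and Gsy1p occupy the same complex.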